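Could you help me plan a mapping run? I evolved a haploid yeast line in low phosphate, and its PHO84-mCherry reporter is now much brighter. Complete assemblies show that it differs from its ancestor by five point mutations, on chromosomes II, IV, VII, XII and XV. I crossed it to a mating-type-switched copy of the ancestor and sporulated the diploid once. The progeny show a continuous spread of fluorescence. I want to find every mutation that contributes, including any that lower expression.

Most people would sort the tails of those progeny and sequence them, and here that is the right choice.

It falls short when parents carry closely linked variants with opposite effects, which are inherited together and conceal each other. In that case I would put two more unselected rounds of mating and meiosis ahead of any repeat sorting. Experience with that remedy is uneven across labs, so you would need to test it against a one-meiosis population.

Your five mutations lie on five different chromosomes. They already assort independently, whatever their directions, so further meioses have nothing to separate.

1. Collect haploids of one mating type, and correct mCherry for cell size.
2. Sort about 100,000 cells from each 5% tail, plus a control chosen without regard to brightness.
3. Sequence the five sites deeply, and compare allele counts between tails with a G test, allowing for five tests and the noise in your control.
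4. Read enrichment in the bright pool as increased expression, and enrichment in the dim pool as decreased expression.
5. Repeat independently, re-sorting if a weak effect remains uncertain.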